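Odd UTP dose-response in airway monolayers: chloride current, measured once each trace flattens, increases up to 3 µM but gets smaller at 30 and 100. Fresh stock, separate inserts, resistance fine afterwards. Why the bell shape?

The likeliest cause is measuring once the trace flattens. UTP gives a transient chloride current, and at high concentrations P2Y2 receptors desensitise faster, calcium stores empty and calcium-activated chloride channels inactivate. A larger peak can therefore settle to a smaller plateau, even on separate inserts.

Reanalyse your existing traces for peak increase above baseline and charge over a fixed window, say the first five minutes. Overlay them aligned to the addition. If the peaks rise and saturate while the decay gets faster, you have your explanation. Fit the peaks for your EC50 and report the sustained current separately, at a fixed time.

If the peaks also fall, I would check these in order:

1. You may be missing the fastest peaks. Sample at least once a second, pause resistance pulses around the addition, and add equal volumes from 100-fold stocks at the same spot with consistent mixing. A vehicle addition will reveal any artefact.

2. Sodium current may be falling at the same time. UTP inhibits ENaC, which subtracts from the apparent chloride response. If you aren't already doing so, add 10 to 100 µM apical amiloride first and wait for a stable baseline.

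3. The driving force may be limiting, since secretion depends on basolateral potassium channels and chloride uptake. Repeat with a basolateral-to-apical chloride gradient, adding extra calcium if you substitute gluconate, which binds it.

For the next run, I would use 0.1 to 100 µM in half-log steps, with one concentration per insert and at least three inserts each. Allow about 20 minutes after mounting and avoid vigorous rinsing, because mechanically released ATP can desensitise the same receptors.

If the bell shape survives all that, compare 3 and 100 µM with 10 µM CFTRinh-172 present, since CFTR can contribute to the UTP response, and image calcium in parallel. A smaller calcium signal at 100 µM points to the receptor or stores, whereas a preserved one places the inhibition downstream.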